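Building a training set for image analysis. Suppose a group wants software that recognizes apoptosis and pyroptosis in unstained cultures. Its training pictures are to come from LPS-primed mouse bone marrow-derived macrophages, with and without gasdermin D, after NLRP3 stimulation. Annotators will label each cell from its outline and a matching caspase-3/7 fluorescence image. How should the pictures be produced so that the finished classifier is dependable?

A classifier inherits its annotators' mistakes. Under nigericin, deficient cells can resemble pyroptotic ones despite active apoptotic caspases. Fluorescence cannot correct the labels, since pyroptosis also activates the reporter, but onset before membrane leakage lends support to an apoptotic label.

Prefer 5 mM ATP. As laboratories report differing outcomes, first record both stimuli in both genotypes, adding ATP wells with an NLRP3 inhibitor to expose inflammasome-independent blebbing. When fluorescent knockouts enlarge under nigericin but shrink under ATP, and the inhibitor prevents lasting fragmentation, build the training set from ATP movies.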